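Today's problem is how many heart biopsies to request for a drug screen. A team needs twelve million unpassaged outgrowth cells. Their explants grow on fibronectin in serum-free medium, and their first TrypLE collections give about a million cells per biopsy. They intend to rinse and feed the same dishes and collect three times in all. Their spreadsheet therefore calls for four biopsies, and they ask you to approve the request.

That multiplication by three assumes that the dish is as good after a harvest as before it. Yet a brief TrypLE treatment probably takes the fibronectin off along with the cells, and defined medium may put nothing back. New cells emerge, find little to hold, and bunch up or retreat. With the protocol as written, you can bank only on the first collection, which means twelve biopsies.

To make later collections worth budgeting for, restore the surface each time. Rinse out the enzyme, cover dish and tissue with 10 µg/mL fibronectin in saline for half an hour, and then feed.

Does that bring us back to four? We cannot say yet. There is no established recovery figure, and some setups may escape the problem altogether. Have the team apportion several donors' tissue by weight to ordinary feeding, recoating, or medium with 10 µg/mL fibronectin. They should measure viable cells per milligram at each harvest and sum the three. Twelve million divided by that sum, for their chosen protocol, gives the milligrams to request, before adding a margin for donor variation.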